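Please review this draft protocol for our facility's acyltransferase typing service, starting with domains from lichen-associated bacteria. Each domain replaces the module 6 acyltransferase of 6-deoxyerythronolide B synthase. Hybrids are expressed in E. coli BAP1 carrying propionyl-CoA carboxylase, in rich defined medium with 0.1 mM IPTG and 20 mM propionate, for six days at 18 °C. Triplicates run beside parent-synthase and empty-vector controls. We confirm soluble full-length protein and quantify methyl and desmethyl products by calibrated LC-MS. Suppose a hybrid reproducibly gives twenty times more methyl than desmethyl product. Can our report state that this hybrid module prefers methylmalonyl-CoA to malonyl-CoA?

The LC-MS tells me how much of each finished product accumulated over six days. To call that a preference, I need to know that the ratio reflects the module's choice between substrates. Calibration deals with unequal ionization, the empty vector deals with host background, and soluble full-length protein argues against a grossly broken hybrid. Ketosynthase or ketoreductase discrimination could contribute, but those domains belong to the module, so they don't undermine a claim made at that level.

Substrate supply is harder to dismiss. For competing substrates, the incorporation ratio is roughly the ratio of specificity constants multiplied by the ratio of concentrations. BAP1 is engineered to turn propionate into propionyl-CoA, and the added carboxylase converts that to methylmalonyl-CoA. With 20 mM propionate, this pool can become large, while malonyl-CoA is tightly regulated and drained by fatty acid synthesis. An indifferent module seeing twenty times more methylmalonyl-CoA would give exactly the proposed result, as would a twentyfold selective module seeing equal pools. I don't know the actual ratio in these cultures, and it probably shifts over six days, but the design pushes it in the direction of the claimed preference.

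Does the parent synthase settle this? Its acyltransferase already strongly favours methylmalonyl-CoA, so it should give methyl product under either scenario. Triplicates would reproduce the same supply bias. Simply withdrawing propionate wouldn't give me a clean comparison either, since the synthase needs the starter unit and its upstream modules need methylmalonyl-CoA.

I would not state a preference from this protocol, because there is a real risk of typing promiscuous modules as methylmalonyl-selective. The report can say that the hybrid gave a 20:1 methyl to desmethyl ratio in propionate-fed cells. For the typing claim, I would add a competition assay using purified hybrid module 6 with its thioesterase, a diketide thioester substrate, and equal concentrations of malonyl-CoA and (2S)-methylmalonyl-CoA, measuring both products at low conversion.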